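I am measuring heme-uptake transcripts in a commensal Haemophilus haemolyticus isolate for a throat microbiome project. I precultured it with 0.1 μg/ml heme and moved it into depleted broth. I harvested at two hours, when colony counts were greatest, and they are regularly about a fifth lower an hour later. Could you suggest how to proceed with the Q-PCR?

Hold those samples and revisit the preculture. In heme-starved H. influenzae, RNA can be too inconsistent for Q-PCR at peak counts, probably because reserves fail before viability does. Your small decline raises the same doubt about your earlier harvest.

Try several preculture heme levels, including 2 μg/ml. That figure is borrowed from H. influenzae and needs testing in your species. Plate half-hourly until well past harvest, and compare RNA and target yields across independent cultures. Use the lowest level giving sustained counts, consistent yields and clear induction.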